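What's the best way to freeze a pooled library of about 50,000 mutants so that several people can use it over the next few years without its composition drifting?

Freeze one large, well-mixed batch as single-use aliquots at −80 °C, enough that nobody needs to regrow it. Drift comes mainly from regrowth, small samples and repeated thawing, with little occurring in the freezer itself.

Assuming these are bacteria or yeast, harvest with as little extra growth as possible. Scrape colonies from the original plates, or use a brief outgrowth started with at least 100 cells per mutant, preferably 1,000. Resuspend in fresh medium with 15 to 20% glycerol, break up clumps, and keep the suspension cold and mixed while dispensing.

Aim for at least 1,000 viable cells per mutant in each tube, which is 50 million in total. More is useful because mutants are never equally abundant, so 0.5 to 1 mL at an OD600 of 5 to 10 is a comfortable choice. Make twice as many tubes as you expect to need, perhaps 100 to 200, using screw caps. Keep ten or so as untouchable masters, split with some working tubes between two freezers. Vapour-phase liquid nitrogen is better if your organism survives poorly at −80 °C.

After a week, thaw one tube and count viable cells. If the mutants carry barcodes or mappable insertions, sequence that sample as your baseline. Repeat the count yearly, and recheck composition if viability falls appreciably.

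Each user should thaw a whole tube quickly, mix it, dilute it into enough medium to start at an OD600 of about 0.05 to 0.1, and recover it for only two to four doublings. Nobody should scrape from a frozen tube or refreeze leftovers. Every later transfer should carry at least five million cells, and each experiment needs its own time-zero sample, so that any small storage changes cancel out.

Put those rules on the box with a sign-out sheet. When working tubes run low, expand a whole master once, briefly, and label it as a new lot, always returning to a master for further batches.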